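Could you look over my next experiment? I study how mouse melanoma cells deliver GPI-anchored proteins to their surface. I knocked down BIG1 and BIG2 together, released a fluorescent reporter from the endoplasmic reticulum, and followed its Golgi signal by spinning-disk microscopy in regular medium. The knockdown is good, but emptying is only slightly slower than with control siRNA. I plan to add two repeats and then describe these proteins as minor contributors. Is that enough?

More repeats would sharpen a number that may understate the defect. Without BIG1/2, cargo can still leave in microtubule-dependent tubules that appear to skip sorting.

Run four groups instead: control and knockdown, each with and without 10 µM nocodazole. Add it four hours before release and keep it present. Check that the stacks scatter and that controls still export. Film for two hours, using a Golgi marker to include every stack, and assess arrival separately. Fit the falling phase to F(t) = A·exp(−t/τ) + C, or give the fraction retained if it stays flat. Across independent experiments, ask whether τ(knockdown)/τ(control) is larger in nocodazole, which would suggest a bypass. Expect a delay rather than a block, possibly because some protein remains.

Next, examine carriers in cells without drug. Release VSVG alongside your reporter and look for excess tubules containing both, since they normally separate.

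This behavior is known mainly from HeLa cells, so let your own comparison decide. A nocodazole defect would show a role in microtubule-independent export, but would not quantify its share of normal traffic.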